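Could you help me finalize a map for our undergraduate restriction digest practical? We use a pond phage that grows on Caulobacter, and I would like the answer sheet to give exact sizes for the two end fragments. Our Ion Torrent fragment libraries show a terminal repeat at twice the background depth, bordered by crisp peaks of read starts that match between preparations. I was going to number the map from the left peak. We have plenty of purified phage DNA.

Sanger-sequence both ends directly from that DNA before numbering anything. Use outward-pointing primers inside the repeat, 150–250 bp from each peak, and read well beyond it. The terminal base comes just before an untemplated A where the signal falls by half. Libraries missing terminal DNA displace peaks and coverage together, reproducibly, so either end fragment could be around 75 bp longer than predicted, even if the other is exact. That size is thinly documented and is no guaranteed limit. Pending the traces, label the ends approximate and the repeat length a likely minimum.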